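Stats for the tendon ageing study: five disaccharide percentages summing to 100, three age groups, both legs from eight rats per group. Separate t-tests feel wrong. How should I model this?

Treat the percentages as a composition, with the rat as the experimental unit, giving eight replicates per age.

Convert each leg's five percentages into four isometric log-ratio coordinates, which removes the constraint of summing to 100. Average the two legs' coordinates, then run one MANOVA on the 24 rats with age as a factor, using Pillai's trace. In R, compositions::ilr and manova will do this. If residuals look poor, use PERMANOVA on Euclidean distances between those same averages, checking that group dispersions are similar.

To show what changed, test a few biologically chosen log-ratios, such as 4-sulfated to 6-sulfated, with Holm correction across ratios and age contrasts. Report back-transformed fold changes with confidence intervals. If legs are missing or were treated differently, keep them separate and fit lmer(logratio ~ age + (1 | rat)), adding treatment if relevant.

Deal with zeros before taking logs. Replace occasional nondetects with about 65% of the detection limit and check that the conclusions survive another choice. Merge or drop a mostly undetected component.

Plot the original percentages with one point per rat. If you have absolute amounts per dry weight, analyse those too, because one percentage can rise simply because another disaccharide was lost.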